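Finding mutations that confer antibiotic resistance can be as simple as spreading pooled E. coli mutants around a spot of drug and collecting colonies from the cleared zone. Two days usually suffice. Under sulfonamides, however, resistant cells grow so slowly that the zone needs about a week to reveal them.

A similar difficulty arises in cultured brain slices infected with prions. Slices that overproduce prion protein lose neurons within weeks, whereas normal slices take months. Examined on a schedule adapted from the former, the latter seem immune to damage. In each case, an endpoint suited to faster examples converts "not yet" into "never".

**Worked case**

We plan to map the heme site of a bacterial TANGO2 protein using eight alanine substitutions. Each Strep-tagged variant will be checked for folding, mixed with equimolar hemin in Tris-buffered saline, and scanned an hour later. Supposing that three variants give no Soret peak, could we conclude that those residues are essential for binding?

The variants correspond to the resistant cells or normal slices, the peak to colonies or neuron loss, and the hour to the inherited endpoint. A substitution that merely slows binding would be scored as abolishing it, and its residue wrongly called essential. Correct folding does not exclude this. Indeed, just as untreated slices must show damage before a drug can be judged protective, the unaltered protein must show binding before any variant can be judged defective.

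Here the parent itself may fail. A TANGO2 protein given ferric hemin can take upwards of four hours to develop its 412 nm peak. There is also a chemical remedy that neither comparison predicts: DTT gives an earlier, larger peak. Run parent and variants with and without 5 mM fresh DTT, subtracting equally aged protein-only and hemin-only controls. Follow them for about six hours in the dark, and titrate only after establishing when their signals level off.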